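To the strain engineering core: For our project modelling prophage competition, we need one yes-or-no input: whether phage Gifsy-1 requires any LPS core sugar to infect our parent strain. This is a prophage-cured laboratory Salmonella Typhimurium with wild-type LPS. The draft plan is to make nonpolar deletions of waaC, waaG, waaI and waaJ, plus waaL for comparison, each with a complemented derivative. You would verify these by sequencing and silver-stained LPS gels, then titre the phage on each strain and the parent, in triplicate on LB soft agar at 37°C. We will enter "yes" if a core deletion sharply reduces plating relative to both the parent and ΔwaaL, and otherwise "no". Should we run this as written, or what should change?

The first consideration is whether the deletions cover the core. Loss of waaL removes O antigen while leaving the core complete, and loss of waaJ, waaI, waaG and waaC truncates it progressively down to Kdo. A phage arriving at the parent meets a layer of O-antigen chains before it reaches the core or any membrane protein. Those chains hang from the outer end of the core, so each truncation strips them away and leaves porins exposed. Would the phage enter such a cell by the same route? It need not. An accessible protein could substitute for a sugar that is essential on smooth cells, letting the whole panel plaque. Comparison with ΔwaaL cannot expose this, because that strain is rough too.

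A branch sugar offers a way to alter the core without cutting the chain that carries O antigen. That attachment tolerates loss of the WaaB galactose is an empirical fact about Typhimurium, which the structure alone would not guarantee. The phage's dependence on it likewise has to be found by titration.

Add nonpolar ΔwaaB and a complemented derivative, and enter "yes" for a sharp, complementable fall against the parent. Plaques on rough mutants do not justify "no". Since reduced O antigen risks opening the protein route, verify a parent-like ladder by silver staining.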